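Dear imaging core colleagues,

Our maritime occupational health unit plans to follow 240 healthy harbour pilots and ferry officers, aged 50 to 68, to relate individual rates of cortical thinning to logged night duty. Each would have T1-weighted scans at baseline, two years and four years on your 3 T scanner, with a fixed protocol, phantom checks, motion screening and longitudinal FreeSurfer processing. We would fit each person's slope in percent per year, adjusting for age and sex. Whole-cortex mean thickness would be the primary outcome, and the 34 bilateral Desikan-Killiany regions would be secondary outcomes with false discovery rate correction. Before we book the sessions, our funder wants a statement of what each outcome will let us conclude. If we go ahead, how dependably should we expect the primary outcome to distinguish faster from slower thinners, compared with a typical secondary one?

Healthy people of this age lose perhaps 0.3 to 0.5 percent of their cortical thickness a year, or about 0.04 mm over your study. To tell them apart, I need to resolve the still smaller differences between their rates, for which a standard deviation of 0.2 percent a year seems a reasonable assumption.

With scans at zero, two and four years, the error in a slope is the error of one measurement divided by about 2.8. If whole-cortex thickness varies by 1 percent between sessions, that gives 0.35 percent a year. Only about a quarter of the variance in fitted slopes would then reflect real differences.

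It is tempting to assume that this must still be far better than a single region, because the mean averages so much cortex. But averaging removes only errors that are independent. Hydration, slight motion, head position and shifts in grey-white contrast can move much of the surface together, and 1 percent is just 25 micrometres. Your fixed protocol, screening and longitudinal processing help, while phantoms catch scanner drift, but none removes all of that shared variation.

Averaging also cancels real differences in where people thin. A typical region might have a larger measurement error of 1.5 to 2 percent, yet also a wider spread of true rates, say 0.35 percent a year. That puts its reliability around 0.2 to 0.3, much the same. I would expect difficult regions such as the frontal pole to do worse, while some large ones could beat the mean.

The cohort can still be informative. With 240 people, you could detect an observed correlation with night duty of about 0.18, corresponding to an underlying one near 0.35. The primary outcome also avoids the multiple-testing penalty, although that does nothing for individual precision.

I am unsure of the exact figures, but fairly confident of their practical meaning. I would tell the funder to expect whole-cortex thickness to distinguish faster from slower thinners poorly, and little or no better than a typical region. It can test for a moderately strong association across the cohort, but neither outcome should be used to classify individuals.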